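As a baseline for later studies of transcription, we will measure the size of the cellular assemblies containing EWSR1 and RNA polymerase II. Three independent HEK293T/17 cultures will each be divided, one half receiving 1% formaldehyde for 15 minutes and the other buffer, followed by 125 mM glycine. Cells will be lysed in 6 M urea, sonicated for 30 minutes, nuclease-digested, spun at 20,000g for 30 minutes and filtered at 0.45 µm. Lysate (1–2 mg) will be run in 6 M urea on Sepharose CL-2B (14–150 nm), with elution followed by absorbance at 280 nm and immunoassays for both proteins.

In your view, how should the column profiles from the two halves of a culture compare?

Formaldehyde joins groups only a few ångströms apart, while 6 M urea disrupts most noncovalent contacts and nuclease removes nucleic acid tethers. An assembly should therefore reach the column intact only if it was crosslinked in the cell.

Could fixation make nearly every protein look large? That would require an extensive network of links, whereas 1% for 15 minutes is a limited, ChIP-strength treatment that favours sustained, close contacts. The spin and filter remove gross aggregates, and the absorbance trace shows where bulk protein runs in the same sample, so a general shift could not pass for a selective one.

In the buffer half, EWSR1 and polymerase II should elute late, near the small end of the range, as dissociated polypeptides. In the fixed half, a substantial share of each should elute earlier, as particles tens of nanometres across or larger. The absorbance profile should change much less, gaining some early material while most protein stays late. The design is sound for sizing the assemblies that contain each protein.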